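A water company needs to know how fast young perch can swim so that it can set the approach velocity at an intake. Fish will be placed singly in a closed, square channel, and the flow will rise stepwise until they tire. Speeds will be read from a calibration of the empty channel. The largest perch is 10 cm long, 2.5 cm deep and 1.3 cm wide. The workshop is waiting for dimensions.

The recorded speed describes an empty channel, but fatigue depends on conditions around the fish. An elliptical body has area A = π × depth × width / 4, here 2.55 cm². In a channel of side s, it blocks the fraction b = A/s². Conservation of flow raises the mean speed beside it by the factor 1/(1 − b).

That average misses higher local peaks. It also misses behaviour, since confined fish restrain their strokes even with tail clearance. Consequently, just inside the traditional 10% limit, critical speed can read nearly a quarter low, and standard blocking correction restores only about a fifth of the shortfall.

We must therefore make b small by design. Rearranging gives s = √(A/b). For accuracy, take b = 0.02, giving 12 cm after rounding up. The precautionary ceiling of 0.05 gives 8 cm. Bursting requires four body lengths, so the screens go at least 40 cm apart.

These targets are empirical and rest on juvenile carp alone. Verify the smaller channel against the larger with size-matched perch, separate calibrations and one protocol.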